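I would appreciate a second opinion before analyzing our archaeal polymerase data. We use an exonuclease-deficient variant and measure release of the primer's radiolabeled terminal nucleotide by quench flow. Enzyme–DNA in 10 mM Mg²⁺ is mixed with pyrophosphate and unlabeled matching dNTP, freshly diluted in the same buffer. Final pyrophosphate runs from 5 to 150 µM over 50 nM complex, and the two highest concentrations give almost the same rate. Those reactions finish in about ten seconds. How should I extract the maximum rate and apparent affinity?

An ordinary saturation analysis will do. Pyrophosphate (PPi) titrations need special handling when approaching the plateau takes more than the roughly 5 mM that stays dissolved with magnesium. In that case, the two must meet only at the start, and sampling must beat precipitation, which takes about 30 seconds. Your curve levels off by 150 µM, some thirtyfold lower. Even if every PPi bound two magnesium ions, it would take up just 0.3 mM of your 10 mM. Keep your mixing order and analyze the data you have.

1. For each sample, divide the counts in dNTP by the total counts in dNTP and primer. This removes differences in loading.

2. Fit each time course to F(t) = F₀ + A(1 − exp(−kt)), where F₀ is the background and A is the amplitude. Include the late points, which define the endpoint, especially at low PPi.

3. Inspect the residuals. They should scatter around zero. A systematic second phase would need explaining before you summarize that curve with a single rate.

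4. Fit the rates by nonlinear regression to k = kmax[PPi]/(Kd,app + [PPi]). Use the concentrations you added, since even the lowest is a hundredfold above the complex and the reaction consumes a negligible share.

5. Confirm that 150 µM is at least twice the fitted Kd,app, as your plateau suggests, and that some points lie below Kd,app. Add lower concentrations if the rising part is poorly covered.

6. Repeat with independently prepared reactions, and report kmax and Kd,app with confidence intervals, along with the temperature, buffer and Mg²⁺ concentration.

Keep the word "apparent" when you write this up. PPi reacts with the pretranslocated complex, so half-saturation reflects translocation as well as binding, and kmax may reflect nucleotide release rather than chemistry. For the two quantities you asked about, the standard fit is sufficient.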